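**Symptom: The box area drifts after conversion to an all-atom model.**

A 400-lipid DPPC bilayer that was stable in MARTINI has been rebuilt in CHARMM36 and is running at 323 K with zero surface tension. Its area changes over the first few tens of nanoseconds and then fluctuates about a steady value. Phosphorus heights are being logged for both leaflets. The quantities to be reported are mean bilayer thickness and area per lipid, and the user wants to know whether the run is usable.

**Action:** Discard the initial drift and average over the steady portion. Some relaxation is normal after conversion, because the lipids must repack under the new force field.

Calculate area per lipid by dividing the lateral box area by the 200 lipids in one leaflet. For thickness, center the bilayer and subtract the mean phosphorus height of the lower leaflet from that of the upper. Estimate errors with time blocks longer than the correlation time, and extend the run if early and late blocks disagree.

**Box size:** The present patch can stay. Carrying a MARTINI size into CHARMM36 is a problem when bending and tilt moduli are fitted to correlations between leaflet undulations. The all-atom leaflets decouple at a lower wavevector, about 0.82 rather than 1.1 nm⁻¹, and that analysis needs at least 1,500 DPPC lipids to supply enough long waves. This job asks only for mean thickness and area. Neither involves fitting a spectrum, and 400 lipids is sufficient for both.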